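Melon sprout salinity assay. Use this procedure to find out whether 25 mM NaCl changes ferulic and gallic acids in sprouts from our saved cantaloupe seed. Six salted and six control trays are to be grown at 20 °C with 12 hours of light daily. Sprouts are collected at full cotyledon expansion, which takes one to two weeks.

1. Pick fully expanded sprouts around days 6 and 14 for controls, and 7 and 15 for salt, which can delay them.
2. Count, weigh and assay each tray's picks separately. Lookalike sprouts a week apart differ severalfold in phenolic acids, generally exceeding mild salt's effect. This precaution has not been benchmarked against pooling.
3. Record each pick's share and day, because extra late sprouts alone can shift a combined value.
4. Model salt, cohort and their interaction, allowing for shared trays. Responses can differ, so judge salt within each cohort.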